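Why might a good reagent miss its target? Columns that remove DNA from RNA preparations can leave bacterial DNA in sputum extracts. Tough bacteria probably survive the buffer meant to burst human cells, keeping their DNA from the column.

Likewise, antibodies against the protein shell of hepatitis E virus can seem inactive when a membrane covers that shell. Both outcomes depend on whether reagent and target meet.

**Exercise**

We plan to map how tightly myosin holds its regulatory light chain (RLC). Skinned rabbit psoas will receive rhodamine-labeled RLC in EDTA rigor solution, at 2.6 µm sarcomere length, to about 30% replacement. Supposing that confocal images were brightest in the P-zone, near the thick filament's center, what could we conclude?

**Solution**

The sites being compared have different surroundings, and sheltered sites can react less, even when their chemistry is the same. Here thin filaments surround the outer myosin heads, much as walls surround bacterial DNA, while much of the P-zone lies open. Easy entry could be mistaken for weak binding, so affinity remains undetermined.

Rigor exchange can favor sites outside overlap, with access probably outweighing any loosening of RLC by cross-bridge strain. Labs' results are mixed, so check yours. Measure the microscope's blur, and compare blurred models with uniform and zone-specific label densities. To seek structural differences between zones, use polarized fluorescence to obtain probe orientation normalized to intensity.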